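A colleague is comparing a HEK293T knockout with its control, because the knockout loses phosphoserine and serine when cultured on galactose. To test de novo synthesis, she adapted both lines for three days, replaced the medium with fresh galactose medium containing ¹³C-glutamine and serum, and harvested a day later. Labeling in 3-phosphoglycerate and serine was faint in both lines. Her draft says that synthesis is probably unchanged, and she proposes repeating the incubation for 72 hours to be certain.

Serine labeling can reveal a block only when its precursor, 3-phosphoglycerate (3-PG), carries plenty of label. Glutamine supplies little even over three days, so this attempt is inconclusive and a longer one is unlikely to help. The medium change also disturbed the cells and brought in unlabeled glutamine with the serum.

She should use [U-¹³C₆]glucose, even though the phenotype requires galactose. Minutes of glucose can label 3-PG well in both lines without undoing days of adaptation.

I recommend piloting for the lowest effective dose, then spiking it into untouched 72-hour galactose cultures. She should stop triplicate wells at 10 and at 30 minutes and calculate natural-abundance-corrected M+3 as a share of M+0 through M+3. If 3-PG labeling matches while phosphoserine and serine lag in the knockout, the block lies downstream of 3-PG. Unequal 3-PG fractions can be roughly corrected by dividing by them.

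Support for this assay is still slim, and it can miss quickly reversible defects, so she should also look for 3-PG buildup in unpulsed cells. Her conclusion should concern the routing of added glucose and make no claim about absolute flux.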